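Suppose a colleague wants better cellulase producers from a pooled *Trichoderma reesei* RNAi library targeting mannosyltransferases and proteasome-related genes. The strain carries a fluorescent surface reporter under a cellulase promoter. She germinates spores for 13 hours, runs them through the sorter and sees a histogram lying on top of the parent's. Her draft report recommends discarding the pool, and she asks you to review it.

The recommendation is premature, because such libraries can match their parent as germlings while containing hypersecretors. She should induce the pool and a marker-matched parent on cellulose for 72 hours, then digest the mycelium to protoplasts. These can stay fluorescent without their walls and reveal a brighter subpopulation. Sorting and regenerating those cells is a workable way to recover improved clones, although it has not been shown to beat random picking. Some bright cells yield no improvement. She should keep the pool and accept only clones that outproduce the matched parent in flasks.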